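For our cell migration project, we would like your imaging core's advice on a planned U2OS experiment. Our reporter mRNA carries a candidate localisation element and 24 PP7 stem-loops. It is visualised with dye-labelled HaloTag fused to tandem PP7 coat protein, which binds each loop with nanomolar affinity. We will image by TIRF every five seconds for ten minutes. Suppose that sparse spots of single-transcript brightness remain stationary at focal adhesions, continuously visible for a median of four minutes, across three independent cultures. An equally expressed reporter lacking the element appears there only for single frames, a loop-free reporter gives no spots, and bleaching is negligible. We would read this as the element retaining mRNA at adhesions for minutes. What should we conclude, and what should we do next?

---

The proposed reading depends most on a persistent spot being one persistent transcript. The microscope records only dye on coat protein, so the question is whether that signal could stay while the mRNA leaves.

The strongest alternative is a relay, in which an adhesion site captures successive transcripts, each too briefly to count as retained. Five-second sampling could hide individual handovers. However, independent arrivals frequent enough to fill about 48 consecutive frames should often overlap, giving double brightness, and should occasionally leave gaps. A site holding exactly one transcript and refilling instantly would avoid both, but that requires a very plentiful local supply, which fits poorly with sparse spots. One resident molecule is much the simpler account.

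Coat protein might instead be deposited at the adhesion. Nanomolar binding allows individual proteins to exchange, but exchange on an anchored array still marks anchored RNA. Without that scaffold, released proteins would have to remain clustered at the brightness of one transcript. The loop-free reporter shows no such clustering, and the reporter lacking the element shows that a coated array is not itself sticky at adhesions.

The spot could also be a decay fragment, since bound coat proteins are known to obstruct exonucleases, particularly in yeast. Yet both loop-bearing reporters carry the same array, and only the one with the element stays. A fragment would therefore need an element-dependent anchor, which largely returns to the proposed explanation. Intactness is unproven, but nothing observed favours cleavage.

Finally, unequal delivery could make one reporter more visible within the shallow TIRF field. The control is equally expressed and does reach adhesions, however, and more arrivals would mainly raise spot number without turning single frames into minutes. Negligible bleaching also excludes dye loss as the reason for its brief appearances.

The conclusion that the element retains reporter mRNA at adhesions for minutes is well supported, although it does not identify the tether. The experiment should proceed as designed, followed by mutation of the element to map the region responsible for retention.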